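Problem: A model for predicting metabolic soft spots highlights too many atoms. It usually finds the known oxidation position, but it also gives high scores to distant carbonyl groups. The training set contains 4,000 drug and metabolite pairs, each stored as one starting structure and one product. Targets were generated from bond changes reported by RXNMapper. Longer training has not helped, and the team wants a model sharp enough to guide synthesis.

Likely cause: With only one starting structure per record, an incoming oxygen has no origin. The mapper may move a carbonyl oxygen into the new hydroxyl, and the model learns that fictitious change.

Remedy: Repair the targets before retraining.

1. Standardise charges and tautomers, then realign each single-step pair by maximum common substructure (MCS). LocalMapper is comparably accurate, whereas RXNMapper tends to give about three times as many partly right labels as MCS.
2. For additions, mark atoms gaining a neighbour. For cleavages, mark the departing carbon, or the retained neighbour of a departing heteroatom. Ester hydrolysis takes the carbonyl carbon.
3. Include symmetry-equivalent atoms, and review pairs where neither structure contains the other.
4. Compare old and new targets with about 140 randomly chosen, hand-labelled reactions. Count exact, partial and neighbour-only matches separately, since an overlap score forgives the extra atoms.

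This cause is plausible but not firmly established. Confirm it by opening the partial matches and looking for original atoms mapped into added groups.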